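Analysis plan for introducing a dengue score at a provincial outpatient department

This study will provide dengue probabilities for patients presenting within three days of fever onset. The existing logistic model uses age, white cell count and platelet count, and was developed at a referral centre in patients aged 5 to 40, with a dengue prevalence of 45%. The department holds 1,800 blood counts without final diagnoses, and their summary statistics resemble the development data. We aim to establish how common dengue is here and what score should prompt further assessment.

**Eligibility.** Only patients aged 5 to 40 will be included. Discrimination may be poor at other ages, and prevalence correction cannot restore it.

**Primary measurement.** Local prevalence π will come from laboratory confirmation in consecutive eligible patients, irrespective of score. For a 95% margin d of 0.05 and a conservative π of 0.5, n = 3.84π(1 − π)/d² gives 384, so we will enrol 400. A further consecutive group will be tested for validation.

**Rationale.** The undiagnosed records cannot reliably supply π. Expectation-maximisation and confusion-matrix inversion require unchanged predictor distributions among both cases and non-cases. Modest differences between referred patients and outpatients can therefore become large prevalence errors, which bootstrapping will not detect. Mean predictions are drawn towards the development prevalence and can also miss badly.

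**Interim reporting.** During enrolment, probabilities will be described as uncalibrated and their mean as provisional. We will examine whether decisions differ at prevalences from 10% to 60%. Expectation-maximisation will appear solely as a sensitivity analysis.

**Adjustment.** Each original probability p will be replaced by q, where logit(q) = logit(p) + logit(π) − logit(0.45) and logit(x) = ln[x/(1 − x)]. The calculation will be repeated at the confidence limits of π.

**Validation.** Because an accurate prevalence can still leave predictions miscalibrated, we will compare deviance and calibration plots for p and q in the validation group. Remaining miscalibration will prompt a new intercept and slope on logit(p), or retraining.

**Threshold.** Department clinicians will select the cut-off from local sensitivity and specificity, weighing missed cases against unnecessary assessments.

**Limitations.** Support for this procedure is confined to simple Southeast Asian dengue models, and errors may differ in size and direction here. We will therefore report the score-based estimates beside the confirmed prevalence. Sampling adds uncertainty to π, which will be measured again as the seasons change.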